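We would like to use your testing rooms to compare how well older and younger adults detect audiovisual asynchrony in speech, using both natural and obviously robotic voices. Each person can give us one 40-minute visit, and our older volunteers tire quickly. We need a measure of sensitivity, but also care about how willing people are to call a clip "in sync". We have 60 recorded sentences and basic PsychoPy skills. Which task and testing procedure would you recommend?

I'd use an "in sync or out of sync" judgement on single clips at fixed offsets. It is easy to explain and lets you estimate both sensitivity and willingness to say "in sync".

Start with zero, audio leading by 100, 200 and 350 ms, and audio lagging by 150, 300 and 500 ms, since people tolerate lag better. For each voice, run 12 trials per offset and 24 at zero. That makes 192 trials, or about 20 minutes with short sentences. Use four blocks with rests, leaving time for consent, practice and brief hearing and vision checks. Rotate sentences across conditions, and pilot with a few older adults to check the range.

As a precaution, keep to one voice per block and shuffle the offsets within it. When voices are mixed, people may call a clip "out of sync" partly because it sounds wrong, distorting your willingness measure. Give half of each age group natural, robotic, robotic, natural, swap the voices for the rest, and check for order effects.

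Calculate d′ and criterion against each voice's synchronous trials, or preferably fit a model with timing noise and two decision boundaries, because window width alone mixes sensitivity with bias. Asking which of two clips is synchronous is better for sensitivity alone, but takes twice as long and loses your willingness measure.

Make the robotic voices by vocoding your recordings, since text-to-speech won't match the lips. Build the offsets into the video files so PsychoPy only needs a movie, a keyboard response and a conditions spreadsheet, and measure the room's actual audiovisual delay before testing.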